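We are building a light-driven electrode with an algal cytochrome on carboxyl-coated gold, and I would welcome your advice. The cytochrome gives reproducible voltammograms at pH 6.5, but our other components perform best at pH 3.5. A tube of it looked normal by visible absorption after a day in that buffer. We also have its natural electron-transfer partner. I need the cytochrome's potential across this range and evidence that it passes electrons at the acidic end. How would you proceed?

First find the pH range that this cytochrome tolerates on this coating. A protein that survives acid in a tube can be irreversibly inactivated by the same buffer on an electrode, so titrating a single film could spoil every subsequent measurement. Structural change in the adsorbed protein is the probable cause, although the evidence is sparse and your cytochrome may be unaffected.

1. Record everything you cannot do without at pH 6.5.
2. Lower the target pH by about half a unit at a time, preparing a new film for each target. Scan at 6.5, at the target, and again at 6.5 with the same settings. Recovery is the final baseline-subtracted peak area divided by the initial area. Compare it with a film given matching exchanges at 6.5 throughout. Your usable range ends where recovery drops clearly below that control.
3. Should a wave collapse, expect that it may never return. Take no midpoint from what remains, and replace any unrecovered film.
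4. Examine dissolved protein at the failing pH by both circular dichroism and visible absorption. Repeat the voltammetry beneath a dialysis membrane to prevent escape, and add salt, say 200 mM NaCl, to test for reversible electrostatic effects. Normal spectra with continuing signal loss point to the surface.
5. Look for the amide I band by surface infrared spectroscopy. Its persistence shows that protein remains. A shift may reflect structure or orientation, so read it alongside the voltammetry, remembering that drying can also affect a film.
6. To go below the limit, check whether the partner keeps its own wave there. If so, preincubate the two at equal molar amounts, trap them under the membrane, and scan at around 2 mV/s, since fast scans can hide a mediated peak. Run each protein alone, a non-partner and a redox-inactive variant as controls. The mediated peak can demonstrate electron transfer, but its position depends on kinetics, so leave it off your midpoint plot.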